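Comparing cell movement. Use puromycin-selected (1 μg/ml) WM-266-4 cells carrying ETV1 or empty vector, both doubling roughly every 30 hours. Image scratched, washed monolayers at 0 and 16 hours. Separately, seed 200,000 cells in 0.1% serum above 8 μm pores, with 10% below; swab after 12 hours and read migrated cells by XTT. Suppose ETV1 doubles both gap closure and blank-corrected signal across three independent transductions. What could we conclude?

Both readouts depend on cell number as well as movement, so could ETV1 simply be producing more cells? It would have to give a large growth advantage within hours, yet both lines double in about 30 hours. That allows roughly a 1.45-fold increase during the scratch assay and 1.3-fold during the transwell assay, probably less in a confluent monolayer or low serum, and it applies equally to both lines. Even if the controls stopped dividing altogether in the transwell, growth alone could not give a twofold difference. Division may contribute a little to closure in each line, but it does not explain the difference between them.

The assays also support each other, since one images movement across a surface and the other measures viable cells that have crossed a membrane toward serum. Both lines underwent the same selection, and three independent transductions make a quirk of one population unlikely.

We could conclude that ETV1 overexpression increases WM-266-4 cell migration in vitro, by about twofold on both measures.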